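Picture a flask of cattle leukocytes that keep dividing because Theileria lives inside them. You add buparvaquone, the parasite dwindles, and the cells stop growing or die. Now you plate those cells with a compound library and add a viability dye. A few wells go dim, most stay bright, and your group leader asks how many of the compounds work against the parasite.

You can't tell yet. A dim well might contain something that simply poisons leukocytes. More easily overlooked, a bright well might have lost as much parasite as the buparvaquone well, with its hosts set to grow normally for days. Each cell holds many parasite nuclei, and perhaps the survivors are enough, though that is unproven. Your beautiful control shows only that the dye detects drugs that behave like buparvaquone.

So look at the parasite, and do it for every compound, including the bright wells. That decision matters more than any other.

First, treat for 48 hours, starting at ten micromolar, with vehicle and fifty nanograms per millilitre of buparvaquone alongside. Second, stain with DAPI and a parasite nuclear marker such as H3K18me1, preferably with a schizont surface marker too.

Third, count host cells and the parasite nuclei in each, covering at least fifty cells per condition in three experiments. Don't settle for percent infected, because a cell with a shrunken schizont is still infected.

Fourth, divide treated nuclei per cell by vehicle nuclei per cell and subtract from one. Plot this reduction against host count relative to vehicle.

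Fifth, pick hits on parasite reduction alone, say three standard deviations from vehicle. Sixth, sort them. Normal host numbers mean a host-sparing hit, while falling numbers call for a toxicity test on uninfected cells.

Finally, confirm at lower doses and in another infected line, using DAPI or the surface stain to verify that the parasite itself has diminished. Try soft agar as well, since colony formation can disappear while ordinary division continues.

Keep your claims modest. The evidence for this behaviour rests on one chemical series in culture, and it doesn't establish frequency, cure or benefit in animals. The target may even be a host process, such as autophagy. But until you have counted, a bright well means that antiparasitic activity is undetermined.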